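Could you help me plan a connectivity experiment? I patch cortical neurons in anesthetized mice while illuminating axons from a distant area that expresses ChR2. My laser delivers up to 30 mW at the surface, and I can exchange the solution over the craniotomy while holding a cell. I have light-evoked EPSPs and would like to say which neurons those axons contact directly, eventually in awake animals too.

Use strong light and tetrodotoxin (TTX) by itself. In slices, 4-aminopyridine (4-AP) is needed to restore release after TTX, but brightly lit terminals in vivo keep releasing, so you can leave that convulsant out.

Record baseline responses to 2 ms pulses at about 20 mW in a 400 µm spot. Put 1 mM TTX on the surface, since a micromolar bath dose might spare deep neurons. Once current injection fails to evoke spikes, repeat the stimuli. A surviving EPSP marks a connected cell, and a lost one means no detectable direct input. In a few cells, check that topical 20 mM NBQX with 30 mM AP5 abolishes the remainder, and inspect sections for local opsin-expressing somata.

With roughly 15 cells tested, find the pre-drug latency that best divides the groups. Expect about 5 ms. Apply that cutoff to awake recordings under the same light, unless the groups overlap substantially, in which case continue with TTX.

Support comes only from mouse motor cortex, so try a known direct pathway. If it fails, check light and expression before considering 4-AP.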